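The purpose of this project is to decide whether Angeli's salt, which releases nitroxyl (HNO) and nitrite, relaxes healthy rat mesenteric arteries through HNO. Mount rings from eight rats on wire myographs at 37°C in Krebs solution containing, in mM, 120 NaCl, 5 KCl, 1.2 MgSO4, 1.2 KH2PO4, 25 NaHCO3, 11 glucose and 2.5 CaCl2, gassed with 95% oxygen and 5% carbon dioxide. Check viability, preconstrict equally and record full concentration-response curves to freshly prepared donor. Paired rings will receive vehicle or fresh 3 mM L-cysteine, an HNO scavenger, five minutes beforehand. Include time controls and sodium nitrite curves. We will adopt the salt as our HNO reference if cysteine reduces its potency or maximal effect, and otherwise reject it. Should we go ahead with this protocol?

The decision rests on cysteine distinguishing HNO from anything else that relaxes the rings. Could nitrite confuse that? Angeli's salt yields about one nitrite per HNO, but nitrite is a weak dilator in oxygenated buffer at pH 7.4, and the nitrite curves will measure its contribution. That is covered, as is drift, given the paired rings and time controls.

Will cysteine last under 95% oxygen? Some will oxidise, but it is fresh, and even half of 3 mM greatly exceeds micromolar donor. Scavenging capacity should be adequate.

Does the HNO remain HNO until it reaches the tissue? The recipe lists no transition metals, but reagents and water carry traces, and there is no chelator. With roughly 12 g of solutes per litre, one part per million of copper would give about 0.2 µM, comparable to the lower active donor concentrations. Copper(II) oxidises HNO to nitric oxide, and oxygen regenerates the copper(II), so a trace can turn over repeatedly. Because nitric oxide relaxes arteries at nanomolar levels, converting even a tenth of a micromolar dose could account for much of the response.

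Would cysteine reveal that conversion? Not reliably. By capturing HNO before copper does, it could reduce relaxation that was actually being delivered by nitric oxide in the vehicle bath, and the salt would pass. Conversely, cysteine can enhance or prolong responses to any nitric oxide still formed, partly through nitrosothiols, which could offset the inhibition and make a good donor fail. Eight rats would not average away a bias that comes with the buffer.

I would go ahead only after amending the protocol. I am confident of the chemistry, though the size of the risk depends on your metal contamination. Add about 25 µM EDTA to all the Krebs solution, which binds trace copper while barely changing 2.5 mM calcium, and include rings with the nitric oxide scavenger carboxy-PTIO. Adopt the salt if cysteine inhibits relaxation while that scavenger leaves it largely intact.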